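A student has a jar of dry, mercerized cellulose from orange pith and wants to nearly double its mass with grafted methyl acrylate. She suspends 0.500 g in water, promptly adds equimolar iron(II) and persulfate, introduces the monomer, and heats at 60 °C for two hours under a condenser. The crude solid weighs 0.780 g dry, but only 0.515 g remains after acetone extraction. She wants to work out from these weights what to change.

Let F be the starting fiber mass, G the grafted polymer and H the loose homopolymer. The crude solid weighs F + G + H, and complete extraction leaves F + G. Here H is 0.265 g and G is 0.015 g, so grafting, 100 × G/F, is 3%.

Making either polymer requires radicals and monomer. Making G additionally requires reachable cellulose. Since H formed, polymerization was not shut down, which weakens the obvious explanation of oxygen inhibition and points toward access. Drying probably collapses the pores of mercerized fiber, and brief wetting does little to restore them.

The remedy therefore belongs before initiation. She should stir 0.5 g in 100 mL of water for 24 hours at room temperature. In that same water, under a condenser in a hood, she should add the equimolar initiators at 40 °C, wait 10–15 minutes, slowly add monomer to 0.24 mol/L, and heat as before. Air can stay.

G may then approach F. Because this behavior is only thinly documented, she should verify it with replicate soaked and unsoaked portions.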